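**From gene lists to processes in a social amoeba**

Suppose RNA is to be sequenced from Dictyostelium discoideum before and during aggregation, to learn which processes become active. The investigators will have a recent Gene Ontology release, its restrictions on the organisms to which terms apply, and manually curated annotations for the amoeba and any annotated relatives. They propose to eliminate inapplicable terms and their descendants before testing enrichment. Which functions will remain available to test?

An annotation arises when a curator links a gene to a term on published evidence. Call the set of terms used this way C.

Restrictions are recorded separately and pass down the ontology's links. Call the barred terms and all their descendants D.

Pruning retains only terms outside D. The curated terms lost are therefore exactly **L = C ∩ D**, and pruning preserves curation only if L is empty.

It is not empty for green plants in the April 2024 release, where Arabidopsis root annotations lie beneath a barred term. Whether amoebae or other releases share this is undetermined. If they do, documented functions would silently go untested, so calculate L now, with and without "regulates" links. Use a broader clade if C is small, since a small C can miss D by chance.

If L is empty, prune. If it is small, read the sources, reassign, exempt or reject each annotation according to its evidence, and prune the remainder. If it holds many valid annotations, use C plus clade-exclusive terms and all their ancestors, checking for foreign ancestors and unannotated omissions before running the enrichment.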